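In adult zebrafish retina one to three days after a tissue-destroying lesion, an mpeg1 reporter can miss macrophage-like cells despite labelling all L-plastin⁺ leukocytes in controls. Requiring reporter signal then drops cells from the injured group alone. This applies to gl23 mpeg1:mCherry in fixed sections after ouabain injection. The evidence is visual, and the size of the shortfall isn't established.

The cause is unknown. The negative cells have irregular outlines and vacuoles, and may be macrophages that express the reporter late or downregulate it. Alternatively, they may be other leukocytes, or carry signal too faint to detect in thin sections.

Count by L-plastin, which reveals the missed cells at the cost of labelling other leukocytes too. The sampling scheme and identity stains below are workable recipes rather than proven improvements.

1. Cut 5 µm cryosections and block in 20% goat serum for 30 minutes. Apply rabbit anti-zebrafish L-plastin at 1:10,000 overnight, then secondary antibody at 1:200 for one hour, and counterstain with DAPI.
2. Count nuclei surrounded by L-plastin, regardless of reporter signal, in the inner retina of three or four non-adjacent sections per fish.
3. Because the lesion changes retinal thickness, report cells per 100 µm along the base of the outer nuclear layer, as well as per 1000 µm².
4. Stain separate sections for neutrophils with rabbit anti-zebrafish Mpx at 1:200, and for morphology with H&E (0.1% hematoxylin for five minutes, 0.5% eosin for one minute). After ouabain, expect very few neutrophils and many vacuolated cells containing debris. These stains characterise the population without establishing each cell's lineage.

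A reporter validated in healthy tissue may be incomplete once injury changes which cells are present and what they express. The same shortfall shouldn't be assumed with another lesion or reporter line, but an L-plastin co-stain is cheap, so include it by default.

If your conclusion must rest on reporter counts, first compare the reporter-negative fraction of L-plastin⁺ cells in about three injured and three control fish at peak response. If it is small and similar, use the reporter. If it rises after injury, try an antibody against the fluorescent protein, and count the amplified signal only if it closes the gap.

The reporter alone is adequate for counting microglia in uninjured retina, or for showing that macrophage-lineage cells are present at a lesion. The mpeg1:GFP line is also adequate for counting in regenerated whole mounts 14–21 days after ouabain. For counts in the first days after injury, use L-plastin and report leukocytes, calling them macrophages only as far as morphology or a second marker such as mfap4 supports it.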